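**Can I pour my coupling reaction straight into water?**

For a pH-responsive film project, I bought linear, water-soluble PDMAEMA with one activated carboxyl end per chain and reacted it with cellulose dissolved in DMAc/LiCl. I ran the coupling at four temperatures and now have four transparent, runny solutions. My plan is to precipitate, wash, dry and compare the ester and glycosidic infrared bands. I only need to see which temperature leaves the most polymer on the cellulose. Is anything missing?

**Accepted answer:** Your plan suits this reaction. An extra step is needed when DMAEMA monomer is polymerized in the cellulose solution alongside a crosslinker such as methylenebisacrylamide. That can create gel particles which no wash dissolves and which FTIR counts as graft. They have to be spun and filtered out of the diluted solution while the cellulose is still dissolved.

You started from ready-made linear chains, each with a single reactive end. Nothing is polymerizing, and those chains cannot bridge into a network, so that source of particles is absent. Whatever failed to couple is still soluble.

Go ahead and pour each solution into plenty of deionized water. Give the solids about five days of soaking, renewing the bath every other day, and dry them to constant weight under vacuum. Then compare the intensity at 1724 cm⁻¹ divided by that at 897 cm⁻¹. With identical washing, the largest value marks the most retained PDMAEMA. As always, retained polymer may include some entangled chains, so present the result as a relative comparison.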